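Split-luciferase sensors are meant to turn a cell's DNA damage signal into light. Yet a conventional dose of hydrogen peroxide, added to provoke that signal, can suppress the light, possibly by oxidative interference with the readout. A working sensor then looks dead.

Similarly, degrading the gene-activating cofactors CBP and p300 tests whether a protein needs them to bind chromosomes. If that protein comes from an inducible introduced gene, the treatment can raise its production, possibly hiding weaker binding.

In both cases, the treatment also reaches the machinery that supplies the signal.

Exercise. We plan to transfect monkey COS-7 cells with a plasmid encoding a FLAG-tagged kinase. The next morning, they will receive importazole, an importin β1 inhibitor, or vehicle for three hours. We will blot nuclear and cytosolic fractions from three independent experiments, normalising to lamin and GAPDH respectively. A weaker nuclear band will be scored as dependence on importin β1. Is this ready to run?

Solution. The cells must keep making the measured protein while a widely used pathway is inhibited. Any disturbance of production will be folded into the apparent effect on transport.

Importazole corresponds to the peroxide or the degrader, and plasmid expression is the vulnerable step. The parallels err in opposite directions, so they cannot tell us which to expect. In HeLa cells, however, importazole can lower transiently expressed protein within three hours, weakening even the cytosolic band. If COS-7 cells do likewise, having less kinase could pass for importing less. Laboratories' results are mixed, so this is a suspicion to test.

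Before running the plan, add a non-nuclear FLAG protein under the same promoter, with both drug and vehicle. For the kinase, divide the proportion of nuclear signal retained under drug by the proportion of cytosolic signal retained. Infer import dependence only if this ratio is reproducibly below one and the control shows no similar nuclear loss. Blot whole lysates of both constructs to see whether a decline occurs and whether the control tracks the kinase.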